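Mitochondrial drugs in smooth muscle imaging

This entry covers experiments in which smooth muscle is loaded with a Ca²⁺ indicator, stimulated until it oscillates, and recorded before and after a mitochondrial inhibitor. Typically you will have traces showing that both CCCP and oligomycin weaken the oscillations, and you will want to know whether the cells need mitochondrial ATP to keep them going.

Test each drug with a mitochondrial antioxidant, and measure reactive oxygen species (ROS), before attributing anything to ATP. Oligomycin keeps the respiratory chain reduced, and the resulting ROS can suppress oscillations, imitating CCCP by another route.

1. Run vehicle, oligomycin (1 µM, 20 minutes) and CCCP (1 µM), each with and without 10 µM MitoTEMPO. The vehicle pair reveals any effect of the antioxidant itself.
2. Calculate inhibition of spike amplitude and frequency as 1 − after/before. Compare it directly with and without MitoTEMPO, counting animals as replicates because their cells are not independent.
3. Measure total ROS alongside superoxide, since a superoxide probe can miss the rise.
4. Confirm with TMRE that only CCCP depolarizes mitochondria, because the interpretation assumes this.
5. Read the pattern of rescue. Relief of oligomycin's effect alone implicates ROS in it and suggests that CCCP acts through depolarization. Relief of both suggests ROS may be shared. If inhibition persists, verify that the ROS rise was prevented, then measure ATP.

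Findings differ between laboratories, so establish the extent of rescue in your tissue.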